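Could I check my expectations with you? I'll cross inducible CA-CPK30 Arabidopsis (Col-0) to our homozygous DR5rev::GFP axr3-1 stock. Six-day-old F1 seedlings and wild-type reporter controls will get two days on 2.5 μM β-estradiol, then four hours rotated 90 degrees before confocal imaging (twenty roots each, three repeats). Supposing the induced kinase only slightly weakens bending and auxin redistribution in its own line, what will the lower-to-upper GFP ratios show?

I'd expect F1 ratios near one, with dim, noisy GFP, against very roughly 1.5–2 in the wild-type controls, but you couldn't credit that gap to CPK30.

Would the cross itself change things? The reporter alone shouldn't, but axr3-1 will. It is semidominant and stabilises the IAA17 repressor, and every F1 seedling inherits a copy. That suppresses auxin-responsive transcription, including DR5, and badly impairs root gravitropism even without estradiol, swamping your kinase's slight effect.

I'd cross to DR5rev::GFP in plain Col-0 instead, then compare induced and uninduced F1s with estradiol-treated controls carrying one reporter copy. There you should see the lower side brighten, with the ratio only slightly reduced by induction.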